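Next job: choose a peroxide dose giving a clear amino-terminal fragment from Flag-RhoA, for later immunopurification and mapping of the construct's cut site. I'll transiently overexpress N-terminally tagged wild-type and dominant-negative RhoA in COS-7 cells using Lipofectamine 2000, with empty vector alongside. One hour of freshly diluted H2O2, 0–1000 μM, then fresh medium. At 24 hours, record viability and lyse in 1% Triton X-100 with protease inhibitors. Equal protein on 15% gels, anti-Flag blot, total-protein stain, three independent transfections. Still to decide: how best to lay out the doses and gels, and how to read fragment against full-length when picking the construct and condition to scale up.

I'm after material for mapping, so I care most about recoverable fragment per dish. Fragment relative to full-length could mislead me if full-length falls, particularly as dominant-negative RhoA may express less well. Reading both bands separately handles that.

I also wonder about cell loss at high doses, since equal protein loading hides it. Losing half the cells would cancel a twofold enrichment, which is plausible near 1000 μM, but viability and total protein yield will show it. Peroxide dose per cell matters too, so I'd hold density and medium volume per area constant when scaling up.

I'd run 0, 50, 100, 250, 500 and 1000 μM, splitting each transfection across the doses. Both constructs fit on one 15-well gel with a marker and empty vector at 0 and 1000 μM, giving one gel per repeat. I'd keep the dye front on, transfer briefly to 0.2 μm membrane, and use exposures or dilutions that keep each band linear.

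I'd record fragment/(fragment + full-length), but choose by stain-normalised fragment signal multiplied by protein recovered per dish. I'd scale up the lowest dose giving near-maximal yield with mostly viable cells, preferring wild-type unless the mutant yields clearly more, and assign the mapped site to the construct used.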